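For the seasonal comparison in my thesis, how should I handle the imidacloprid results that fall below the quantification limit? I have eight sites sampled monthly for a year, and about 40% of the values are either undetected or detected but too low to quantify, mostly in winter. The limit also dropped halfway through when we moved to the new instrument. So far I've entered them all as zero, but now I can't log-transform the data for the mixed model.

Treat them as left-censored and fit a censored (Tobit) mixed model on the log scale. At 40%, substituting zero or half the limit biases the estimates, and the instrument change could create a false seasonal difference.

Replace the zeros with bounds from the original reports, using the limits that applied to each sample. Nondetects lie below the detection limit, while unquantified detections lie between the detection and quantification limits. If you cannot distinguish them, censor both at the quantification limit.

In R, brms handles both left and interval censoring. Use log concentration as the response, remembering to log the bounds, with season as a fixed effect and random intercepts for site and sampling month. Report seasonal ratios of geometric means with their intervals, alongside the percentage censored.

Because instrument and season overlap, rerun the model with everything censored at the older, higher quantification limit. Agreement shows that the changing limit is not driving your conclusion. To check for calibration bias too, compare QC results from both instruments.

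If winter is more than about 80% censored, its mean will be poorly determined. In that case, use a logistic mixed model for whether samples exceed the higher limit. Helsel's Statistics for Censored Environmental Data Using Minitab and R is a good reference for your methods chapter.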